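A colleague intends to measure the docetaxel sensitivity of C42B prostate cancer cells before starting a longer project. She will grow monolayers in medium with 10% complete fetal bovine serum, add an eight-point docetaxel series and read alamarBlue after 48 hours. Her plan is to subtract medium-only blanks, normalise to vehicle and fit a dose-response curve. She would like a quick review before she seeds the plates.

The fluorescence comes from living cells reducing the dye, so it follows cell number as long as each cell contributes about the same amount. That link breaks in C42B monolayers given abiraterone acetate in charcoal-stripped serum, where signal climbs without any gain in DNA or ATP. Such an experiment needs DNA as its estimate of cell number.

Her cells will receive only docetaxel, in complete serum. Under that treatment, alamarBlue signal and DNA fall together, so her readout suits the question and she has no need to add a second assay.

She should match the solvent across wells, keep the vehicle cultures below confluence and use one dye incubation time within the linear range. Each result is then 100 × (treated − blank) ÷ (vehicle − blank). She can fit a four-parameter curve against log concentration, provided that the doses span the response, and repeat the experiment on separate days to estimate its variability.

The plan is sound. She should seed the plates and interpret falling fluorescence as fewer viable cells.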